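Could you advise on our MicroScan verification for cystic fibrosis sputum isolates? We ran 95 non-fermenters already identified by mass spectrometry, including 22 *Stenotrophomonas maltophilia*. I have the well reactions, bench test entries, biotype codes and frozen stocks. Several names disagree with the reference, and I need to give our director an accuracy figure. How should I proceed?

A biotype code includes the oxidase entry, and for *S. maltophilia* that reading can depend on the product. One positive can therefore rename an isolate despite correct wells. Standard controls miss this, so compare two brands on controls plus about ten independent, confirmed *S. maltophilia*. Trust the brand that reads these as negative while detecting positive controls. Before repeating panels, retest the mismatches with both, enter the trusted reading and recalculate, leaving the wells untouched. Retain double positives. Evidence is limited, so report your disagreement rate alongside accuracy before and after retesting.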